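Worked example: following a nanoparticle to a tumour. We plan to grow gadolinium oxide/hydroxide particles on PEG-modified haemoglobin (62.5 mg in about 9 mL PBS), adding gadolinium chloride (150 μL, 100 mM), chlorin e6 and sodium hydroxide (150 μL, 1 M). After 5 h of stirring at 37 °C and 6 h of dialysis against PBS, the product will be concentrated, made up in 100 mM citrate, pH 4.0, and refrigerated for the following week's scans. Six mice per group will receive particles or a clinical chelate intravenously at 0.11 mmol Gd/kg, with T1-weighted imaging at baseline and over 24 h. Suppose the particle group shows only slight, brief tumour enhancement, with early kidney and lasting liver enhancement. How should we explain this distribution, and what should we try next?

Let's work out what reaches the syringe. We start with 15 μmol gadolinium, precipitated using base, then store it for a week in acidic citrate. Acid dissolves gadolinium oxide/hydroxide, and citrate binds the released metal, pulling dissolution onward. At an injectable concentration of roughly 10 mM gadolinium, we have about tenfold excess citrate. Leakage in neutral PBS would be slight, but here we should expect extensive dissolution despite refrigeration, even if some metal has formed more resistant phosphate. Haemoglobin also tends to unfold at pH 4.

Could intact particles simply be cleared before reaching the tumour? That would explain the liver, but explains the early kidney signal less well. Gadolinium citrate accounts for both: small complexes briefly enter the tumour and are filtered, while metal released in blood forms phosphate and protein-associated deposits retained by the liver.

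So we most likely imaged dissolved, redistributed gadolinium, which is also potentially toxic, and have not tested particle targeting. Before redesigning anything, we should ultrafilter the stored material and measure filtrate gadolinium against a fresh preparation. Then we remake the particles, keep them in PBS at pH 7.4, confirm size and gadolinium retention after storage and in serum, and repeat the scans.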